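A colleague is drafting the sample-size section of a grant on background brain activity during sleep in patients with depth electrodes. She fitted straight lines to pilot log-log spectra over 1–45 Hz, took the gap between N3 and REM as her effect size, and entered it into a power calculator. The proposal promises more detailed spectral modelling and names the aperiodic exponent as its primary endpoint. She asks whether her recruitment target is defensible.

Make knee frequency the primary endpoint and redo the calculation. Intracranial spectra usually bend, and a lower bend steepens a fitted line without any change in the decay above it. Once the bend is modelled, expect almost no exponent difference among N2, N3 and REM. Her grant would be counting on an effect that largely disappears.

She should refit the pilot with log10 P(f) = b − log10(k + f^χ), plus peaks, confirm that BIC favours this over the line, and calculate knee frequency as k^(1/χ).

Assuming normality and equal variances, Cliff's δ converts to d = √2·Φ⁻¹((δ+1)/2), where Φ⁻¹ is the standard normal quantile function. For knee frequency, d is roughly 2 for N3 against N2 or REM, and perhaps 1 for REM against N2, although that difference is uncertain. For the exponent it is near 0.1.

These sizes are exploratory and describe brain regions, so she should plan for smaller patient-level effects and check her pilot's variability. The exponent belongs in a secondary equivalence test with a prespecified margin.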